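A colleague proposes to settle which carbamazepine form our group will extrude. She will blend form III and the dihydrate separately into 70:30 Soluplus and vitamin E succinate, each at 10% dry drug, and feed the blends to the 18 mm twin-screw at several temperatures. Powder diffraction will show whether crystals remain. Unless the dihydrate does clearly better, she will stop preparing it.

The plan's main weakness is that drug and polymer enter together. Practical experience is that the dihydrate shows no advantage under those conditions, so she may abandon it needlessly. When kneaded into polymer that has already melted, it becomes amorphous in around a minute with the drug zones at 60 °C. Form III fed likewise still leaves traces at 140 °C. The following layout works, although it has not been compared with preblending at matched settings.

1. Prepare the dihydrate by stirring the drug in water for 48 hours. Filter it, dry it for 6 hours at 0 °C and 2500 mTorr, and keep it at room temperature and 56% relative humidity.
2. Feed only polymer and plasticizer at the throat, and melt them at 140 °C through two kneading elements.
3. Add the dihydrate to this melt from a second feeder, at 10% dry-weight loading and 6 g/min overall. This is the essential change.
4. Fit a 90° kneading element just past the drug port, next to a large-pitch conveying element, and run at 200 rpm. A gentler screw lets small crystals through.
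5. Set the port, downstream barrel and die to 60 °C, having checked that the drive can supply about seven times the torque needed at 140 °C. If the melt is too stiff and cannot be plasticized further, run hot, provided the drug tolerates it.
6. With loading and settings unchanged, run two controls, one with form III at the downstream port and one with preblended dihydrate.
7. Inspect every strand by polarized light microscopy, which reveals crystals her diffraction scan would overlook. Assay degradation as well, since the preblend carries drug through the hottest zones.

If a control is crystal-free and undegraded, she should prefer that simpler process. If every strand has crystals, she should lower the loading or strengthen the mixing and repeat. If only the downstream dihydrate passes, she should adopt it and move on to measuring its residual water, dissolution and storage stability.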